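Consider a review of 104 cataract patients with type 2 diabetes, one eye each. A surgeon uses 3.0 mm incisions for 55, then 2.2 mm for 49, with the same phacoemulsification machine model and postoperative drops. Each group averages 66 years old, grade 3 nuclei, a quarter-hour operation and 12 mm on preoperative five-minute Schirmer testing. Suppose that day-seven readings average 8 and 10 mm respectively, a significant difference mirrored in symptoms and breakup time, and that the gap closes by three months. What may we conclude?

A corneal incision cuts sensory nerves that drive reflex tearing and blinking, and the healing wound disturbs the tear film. A wider cut severs more fibres, so we expect a deeper early dip in tear production, followed by recovery as inflammation settles and the nerves regrow.

Because the groups were treated in succession, we might ask whether the later patients simply had easier cataracts or quicker operations. To explain the gap, those factors would have to differ appreciably between groups, yet nuclear grade and operating time match, as do age and baseline tearing. The surgeon, machine model and drops are also shared. We therefore have little reason to credit case mix or growing surgical speed.

We may reasonably conclude that, in these diabetic patients, the 2.2 mm incision was associated with milder early dry eye, and that incision size is the likely cause. Schirmer readings fell by 2 mm rather than 4 mm at one week, with symptoms and breakup time agreeing. The benefit is modest and temporary, with no detectable advantage by three months.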